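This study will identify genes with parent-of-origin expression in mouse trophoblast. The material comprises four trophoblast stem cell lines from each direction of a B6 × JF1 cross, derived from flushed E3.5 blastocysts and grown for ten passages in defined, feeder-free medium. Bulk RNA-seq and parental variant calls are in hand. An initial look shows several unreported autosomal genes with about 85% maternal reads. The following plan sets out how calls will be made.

The natural first step is to compare allele shares between the reciprocal crosses, and that is the right analysis here.

Maternal bias needs extra scrutiny in dissected placenta because uterine cells at the invasion front stay attached. Their specialized transcripts are diluted in a bulk decidual reference, so they can survive correction and imitate imprinting. These lines, however, came from embryos collected before implantation and were passaged without feeders. They never contacted decidua, and their RNA comes from cells of embryonic origin. We will proceed as usual.

1. We will align reads to a variant-masked reference or both parental genomes to limit mapping bias, then sum informative reads for each gene and line.
2. We will check each line for chromosome gains and losses and omit affected regions, since these distort allele ratios.
3. For each autosomal gene, we will subtract the B6 share when B6 is the father from the B6 share when B6 is the mother. Positive scores indicate maternal expression and negative scores indicate paternal expression. A pure strain preference cancels.
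4. We will test the difference using independent lines as replicates and control the false discovery rate. A call requires significance, agreement among lines, and an absolute score of at least 0.4. A gene that is 85% maternal both ways scores 0.85 − 0.15 = 0.70.
5. We will use validated imprinted genes as positive controls. X-linked genes will be reported separately because maternal expression is expected in rodent trophoblast.

No decidual subtraction, stricter maternal threshold, or boundary staining is needed. Genes that pass will be reported as showing imprinted expression in trophoblast stem cells, with the same standard for either parent. Because culture can alter imprints, the claim will be limited to this cell type and these conditions.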